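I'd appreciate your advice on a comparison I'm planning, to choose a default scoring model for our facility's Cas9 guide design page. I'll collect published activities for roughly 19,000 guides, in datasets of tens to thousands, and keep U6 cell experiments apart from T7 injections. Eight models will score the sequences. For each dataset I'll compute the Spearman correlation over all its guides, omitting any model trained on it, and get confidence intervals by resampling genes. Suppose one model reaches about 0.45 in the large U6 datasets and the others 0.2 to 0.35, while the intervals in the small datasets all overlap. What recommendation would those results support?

If your chosen default later disappointed users despite a clean benchmark, I would look first for shared ancestry between training and test data. Omitting a model from its own training set does not catch reused guides or related screens with the same assay biases, and resampling genes cannot reveal that either. Such overlap would have to supply at least 0.1 of correlation across the large datasets to erase the lead. That is conceivable for one closely related screen, but much less likely across independent libraries and readouts. Checking sequence overlap and provenance is enough to address it.

The next possibility is that Spearman correlation rewards ranking the whole range, whereas users pick only the top few guides. A rival could in principle be mediocre overall but excellent at the top. It would need a markedly different error pattern to overcome 0.45 against 0.2 to 0.35, however, and these models generally give continuous scores based on overlapping sequence features. The metric might reorder close runners-up, but is unlikely to displace this winner. The measured activity of each gene's top-scoring guides would be a useful figure to display.

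The remaining way to go wrong is to carry the ranking over to injections. U6 activity partly reflects transcription in the cell, including termination at runs of T, whereas T7 guides are made beforehand. That difference is large enough to change the best model, but your separation of the datasets already protects you as long as the recommendation preserves it.

Those results would support making the 0.45 model the default for U6-expressed guides in cells. The overlapping intervals in small datasets reflect limited precision and neither contradict that choice nor show equivalence. Choose any T7 default from the injection data alone, and say that no winner is established if those are all inconclusive. Tell users that the score improves their odds only moderately, so they should still try several guides per target.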